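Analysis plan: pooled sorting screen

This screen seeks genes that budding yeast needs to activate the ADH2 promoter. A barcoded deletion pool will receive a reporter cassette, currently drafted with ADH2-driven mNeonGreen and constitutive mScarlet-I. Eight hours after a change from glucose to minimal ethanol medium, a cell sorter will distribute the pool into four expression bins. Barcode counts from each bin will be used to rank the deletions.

Drive mScarlet-I from ADH2 and draw the bins on red height divided by forward-scatter height, using single, unbudded cells. Settle this before sorting, because barcode counts cannot repair misassigned cells.

Removing glucose makes a subset of cells acidic enough to darken mNeonGreen while mScarlet-I keeps shining, a difference their commonly cited pKa values conceal. A low green/red bin would collect these cells even with normal promoter activity, making pH mutants resemble regulators.

Beforehand, confirm that the new reporter induces and that shifted constitutive red cells give one normalized peak.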